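When is an empty well really empty? Cell biologists count mammary progenitors by growing single cells in gel and looking for organoids. Some progenitors make clones too small to see, yet those wells yield colonies when replated. A population that makes small clones therefore seems poorer in progenitors than it is. More generally, a test tuned to conspicuous positives puts the inconspicuous ones among the negatives.

Now consider a fly laboratory's plan.

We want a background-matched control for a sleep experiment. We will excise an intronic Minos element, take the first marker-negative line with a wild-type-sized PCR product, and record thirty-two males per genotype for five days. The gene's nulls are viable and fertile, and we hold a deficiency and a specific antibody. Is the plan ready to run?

It too treats the absence of a conspicuous sign as proof that nothing is there. The shortened band is our visible organoid, and the normal band is our apparently empty well. But we intend to use this negative as a baseline. If it is secretly mutant, a real sleep defect could shrink or vanish in the comparison, and healthy flies would give no warning.

A completely excised Minos line with intact exons can lack detectable protein, perhaps through a small intronic change far from the primers. Nobody knows how often.

So stain every candidate line first, beside wild-type and null controls. Choose one with normal protein, and verify its phenotype against wild type. Test any dim line for failure to complement the deficiency, and then sequence the whole locus, introns included, against the parental chromosome. Start the main recordings once the control has passed.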